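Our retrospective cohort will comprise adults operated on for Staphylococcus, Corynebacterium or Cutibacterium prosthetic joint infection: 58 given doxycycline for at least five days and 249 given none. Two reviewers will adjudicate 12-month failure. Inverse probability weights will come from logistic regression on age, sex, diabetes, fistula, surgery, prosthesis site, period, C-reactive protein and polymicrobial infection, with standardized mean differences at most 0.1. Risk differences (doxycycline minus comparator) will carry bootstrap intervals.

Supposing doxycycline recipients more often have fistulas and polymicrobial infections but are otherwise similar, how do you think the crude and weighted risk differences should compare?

The direction follows from what those two imbalances do to prognosis. Fistulas and polymicrobial infections both tend to raise the risk of failure, so your doxycycline group starts at a disadvantage that the crude comparison attributes to the drug. Both variables are in your propensity model, so weighting should remove most of it. As a rough illustration, if each were 20 percentage points more common among recipients and added 15 points to failure risk, together they would raise the crude difference by about six points.

One concern is that requiring five days of doxycycline gives recipients a period during which they must have remained free of failure. Five days is little against twelve months, although the advantage would be larger if doxycycline usually began weeks after surgery as oral step-down. It would favour doxycycline in both estimates, however, so it bears on a causal reading of either number and is unlikely to reverse their order.

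Another is that, with only 58 recipients, a few heavily weighted patients could move the estimate unpredictably. That would require poor overlap, such as almost no uncomplicated infections treated with doxycycline. Otherwise similar groups that achieve your balance threshold give little reason to expect this, though the bootstrap should refit the weights in each resample.

I would expect the crude risk difference to be higher, meaning less favourable to doxycycline, and the weighted difference to move downward, probably by a few percentage points. If doxycycline makes no real difference and other biases are small, you should see a crude excess of failures that shrinks towards zero. If the crude difference is already zero or negative, weighting should make it more negative. The imbalance predicts the direction of the shift but not the final sign, and the interval will probably be wide, very roughly 10 to 15 points either side.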